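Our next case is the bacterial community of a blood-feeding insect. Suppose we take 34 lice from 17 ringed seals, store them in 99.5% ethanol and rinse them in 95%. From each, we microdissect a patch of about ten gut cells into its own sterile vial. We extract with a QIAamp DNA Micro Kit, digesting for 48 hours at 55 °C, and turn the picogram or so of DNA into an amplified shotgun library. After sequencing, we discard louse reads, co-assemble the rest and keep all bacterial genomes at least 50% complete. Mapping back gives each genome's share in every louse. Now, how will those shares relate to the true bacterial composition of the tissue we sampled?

We should begin with how little material we have. A bacterial genome weighs a few femtograms, so a picogram would amount to only a few hundred genomes even if all of it were bacterial. Much of ours belongs to the louse. If, for illustration, bacteria contribute one to ten percent, we are starting with roughly a few to a few dozen bacterial genome copies.

Next we ask what else enters the tube. Extraction columns, buffers, water and library enzymes carry traces of bacterial DNA, and a sterile vial is not necessarily free of DNA. Together these can readily supply tens to thousands of genome equivalents. Against nanograms of bacterial DNA we could ignore that background, but here it may equal or greatly exceed the signal. Amplification copies both, and with so few starting molecules it also distorts their proportions by chance.

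Our later steps do not rescue us. Discarding louse reads leaves the contaminants untouched. Because the same reagents go into all 34 libraries, co-assembly pools their reads and can build convincing contaminant genomes. The 50% threshold tells us how much of a genome we recovered, but nothing about where it came from, and it may exclude real residents that were sparsely sampled. A patch packed with symbionts could still show through, but its share would be calculated against a total containing an unknown amount of foreign DNA.

We would need much more tissue, such as whole guts, along with dissection, extraction and library blanks and a mock community diluted to the same input. As the study stands, the shares will not reliably reflect the tissue's bacterial composition. They are likely to be heavily shaped, and quite possibly dominated, by DNA from our reagents and handling.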